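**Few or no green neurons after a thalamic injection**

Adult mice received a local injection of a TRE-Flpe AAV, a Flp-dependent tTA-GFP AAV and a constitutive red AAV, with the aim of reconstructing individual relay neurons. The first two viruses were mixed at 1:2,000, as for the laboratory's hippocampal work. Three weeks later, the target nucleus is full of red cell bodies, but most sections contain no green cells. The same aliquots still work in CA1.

**Likely cause.** There is too little driver for this cell type. The red signal confirms delivery, but green requires enough leaky Flpe to start tTA feedback. That depends on genome copies, promoter activity and TRE leakiness. Suitable driver:amplifier ratios range from 1:10,000–1:1,000 in CA1 to about 1:30 in Purkinje cells, so a hippocampal recipe is a poor guide elsewhere.

**Remedy.** Treat relay neurons as untested and span several orders of magnitude, for example 1:1,000, 1:100, 1:10 and 1:3. Calculate each ratio as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

Hold the amplifier at about 60% of every mixture and vary only the driver. Activation drops nonlinearly with genomes per cell, so avoid diluting the whole mixture.

Inject about 250 nl, with replicates, and wait three weeks. Count green cells among red relay neurons, then choose the ratio giving separable arbors slightly away from the centre.

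**If it persists.** Consider another serotype when even driver-rich mixtures leave these neurons unlabelled.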